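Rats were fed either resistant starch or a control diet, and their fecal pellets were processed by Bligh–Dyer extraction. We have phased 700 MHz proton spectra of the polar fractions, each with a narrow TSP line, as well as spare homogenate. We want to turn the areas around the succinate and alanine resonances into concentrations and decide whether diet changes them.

Begin with what the spectrometer records. Small metabolites give narrow peaks, but these extracts can also give a broad background, probably from leftover macromolecules. The signals add, so a window of width w over background of mean height b has the integral

I = A + bw,

where A is the true area. If bw makes up a fifth of I, the concentration is 25% too high. Because b varies among samples, it can mimic a diet effect. Normalization only rescales both terms, and narrow TSP says nothing about b.

Between peaks, only background remains. Therefore, overlay the spectra at one scale, enlarge 1–5 ppm, and test whether those gaps differ by diet. Flat, coincident baselines need no correction.

Otherwise, b must be removed, preferably physically. Wash 3 kDa filters ten times to clear glycerol, and spin fecal water through them at 14,000 × g and 4 °C for 30 minutes.

If you can filter only some matched aliquots from each diet, estimate b in the extracts. A straight line cannot follow its curve, but because it changes slowly, the lowest nearby point approximates it. For a search width W, this gives

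n = W/(Hz per point),

z(i) = y(i) − min[y(i−n), …, y(i+n)],

where y is the phased spectrum. Minima fall in noise troughs, leaving a positive offset, so subtract the mean of the signal-free first sixteenth of z everywhere.

A small W cuts into peaks, whereas a large W misses background. Try values around 175 Hz and use the best match to the filtered baselines for both diets. Omit the now wider water region and reintegrate.

The baselines should converge, and raw minus corrected area estimates bw. Believe a diet effect that persists at neighboring widths and in the filtrates. Compare diets within one preparation, since subtraction cannot recover extraction losses. Support for this correction is limited and mostly visual, so confirm succinate and alanine by standard addition.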